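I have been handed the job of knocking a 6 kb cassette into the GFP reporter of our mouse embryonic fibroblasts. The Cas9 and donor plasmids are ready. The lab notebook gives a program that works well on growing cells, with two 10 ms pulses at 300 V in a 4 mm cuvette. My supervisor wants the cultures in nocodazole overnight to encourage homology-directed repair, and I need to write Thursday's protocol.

I can't reuse that program, because arrest makes fibroblasts so pulse-sensitive that 300 V could kill most of them. After 15 hours of drug, I'll start at 250 V, where roughly four-fifths should survive.

Pretreatment buys little knock-in anyway. I'd rather pulse untreated cells normally with 70 µg/ml nocodazole in the cuvette, which may roughly quadruple apparent knock-in. That expectation rests on one reporter system, and labs disagree. So I'll first check arrested cells' survival at 225, 255 and 300 V, and test the cuvette dose against matched DMSO.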